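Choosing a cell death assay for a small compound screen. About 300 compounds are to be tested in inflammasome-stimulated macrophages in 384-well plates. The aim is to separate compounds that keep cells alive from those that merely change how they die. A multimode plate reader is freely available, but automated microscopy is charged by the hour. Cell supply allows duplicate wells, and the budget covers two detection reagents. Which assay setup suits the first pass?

I'd pair an ATP viability assay, such as CellTiter-Glo, with LDH release from the same wells on the plate reader.

1. Seed about 10,000 cells in 40 µL and prime with 100 ng/mL LPS for three hours.
2. Add compounds at 10 µM for 30 minutes, then 10 µM nigericin, with duplicates on separate plates.
3. Include LPS-only, stimulated DMSO, MCC950 and full-lysis controls.
4. After about six hours, allowing diverted cells time to die, sample supernatant for LDH and measure ATP in the remainder.

Low LDH with preserved ATP suggests survival, whereas low LDH with low ATP suggests nonlytic death or metabolic toxicity. Use low serum to reduce LDH background. Early apoptotic cells retain ATP, so spend your microscopy hours confirming hits overnight.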